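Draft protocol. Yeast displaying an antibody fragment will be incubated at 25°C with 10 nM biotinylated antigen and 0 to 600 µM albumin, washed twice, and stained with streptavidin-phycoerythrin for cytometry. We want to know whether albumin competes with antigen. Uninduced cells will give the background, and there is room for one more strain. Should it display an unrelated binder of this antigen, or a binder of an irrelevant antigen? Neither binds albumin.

Comments. One constituent of the medium exceeds the reactant by tens of thousands of times, and at that excess even faint interactions can distort a result. Phosphate buffer, for instance, competes only weakly with the substrate of the enzyme KPC-2, yet at customary strength makes it look much less efficient.

The constituent to watch here is albumin. In staphylococcal display, limited evidence shows it raising the signal of target binders while leaving non-binders at background. The cause is unproven, and for yeast this is only a suspicion. If it carries over, the gain could offset partial competition and earn the fragment an undeserved pass.

Choose the binder of the same antigen, since a second negative could not reveal an upward baseline.

1. Run it beside the candidate and uninduced cells at 0, 20, 150, 300 and 600 µM albumin, keeping antigen fixed.
2. Subtract background and divide by display level.
3. Inspect the controls first. A climbing reference with flat negatives would indicate that yeast show the effect too.
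4. Use the reference as the baseline, and suspect competition if the candidate declines relative to it.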